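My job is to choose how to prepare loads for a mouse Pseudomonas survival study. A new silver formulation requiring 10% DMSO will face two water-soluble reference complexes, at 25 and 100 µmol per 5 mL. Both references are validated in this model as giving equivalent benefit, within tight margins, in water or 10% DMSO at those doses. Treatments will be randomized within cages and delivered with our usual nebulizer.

Cage effects would be most people's first thought, but randomizing within cages deals with them.

The convenient choice is one solvent for everything, which assumes that it doesn't handicap some treatments more than others. That can fail: 10% DMSO appears to strip some soluble silver complexes of their high-dose benefit. If it did so to my references, the newcomer would look undeservedly good.

This would require their benefit to depend on vehicle, however, and the validation excludes any meaningful dependence. It covers these compounds, this model and the high dose, and tight equivalence says much more than a nonsignificant difference would.

With the interaction excluded, a common vehicle is reasonable. I'll make every load up to 10% DMSO, run one concurrent infected sham in the same mixture, and measure each arm's benefit against it.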